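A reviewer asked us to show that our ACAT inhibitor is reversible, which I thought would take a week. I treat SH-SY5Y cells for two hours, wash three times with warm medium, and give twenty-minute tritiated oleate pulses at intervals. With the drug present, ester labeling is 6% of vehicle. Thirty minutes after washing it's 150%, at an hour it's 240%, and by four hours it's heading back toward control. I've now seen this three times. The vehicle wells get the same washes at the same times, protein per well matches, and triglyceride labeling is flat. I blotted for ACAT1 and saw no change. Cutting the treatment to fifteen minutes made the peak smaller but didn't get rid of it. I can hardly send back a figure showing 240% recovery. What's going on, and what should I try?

Your inhibitor is reversible, and the overshoot is most likely real. Cholesterol builds up within minutes while ACAT is blocked, then feeds and activates the freed enzyme until the surplus clears. That fits the unchanged ACAT1 and the smaller peak after shorter treatment.

To measure enzyme recovery itself, repeat the washout, lyse in buffer with 2.5% CHAPS and 1 M KCl, and assay with labeled oleoyl-CoA in mixed micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate). With cholesterol in fixed excess, activity should return toward 100% of time-matched vehicle. Include unwashed cells to confirm that inhibition survives the detergent and dilution. In live cells, about 2.5 µg/mL 25-hydroxycholesterol throughout in both arms may shrink the overshoot, but is less decisive.

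I'd send both time courses, adding a continuous-drug arm and a cycloheximide washout with matched vehicle to exclude new enzyme synthesis. Label the pulse axis "esterification rate (% of vehicle)" and describe rapid reversal with a transient overshoot consistent with substrate accumulation.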